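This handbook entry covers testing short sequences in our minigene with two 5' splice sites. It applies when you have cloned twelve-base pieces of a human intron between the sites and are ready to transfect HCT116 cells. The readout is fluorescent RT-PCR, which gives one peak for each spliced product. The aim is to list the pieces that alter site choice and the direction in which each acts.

The customary reference is one published neutral insert, but it may have been screened only for exonic signals. If it contains an intronic suppressor of the proximal site, equally active pieces will look inert.

1. Screen controls and their junctions against exonic enhancers, exonic silencers and whole families of conserved intronic motifs. These motifs are short and numerous enough to occur by accident.
2. Transfect six to nine unrelated twelve-base controls in triplicate. This matters most, because some controls shift splicing without a recognized motif.
3. Compute distal / (distal + proximal). Reclassify a control only when a motif match and its predicted shift coincide. Report this and show unexplained outliers, so that readers can judge the baseline.
4. Test pieces against the remaining controls' mean (t test, p below 0.01). Judge effects against variation between controls, since replicates show only precision.
5. Repeat against the most suppressive remaining control to identify robust calls.
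6. Recheck the panel after changing cells, position or flanking sequence, because each can alter a control's activity.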